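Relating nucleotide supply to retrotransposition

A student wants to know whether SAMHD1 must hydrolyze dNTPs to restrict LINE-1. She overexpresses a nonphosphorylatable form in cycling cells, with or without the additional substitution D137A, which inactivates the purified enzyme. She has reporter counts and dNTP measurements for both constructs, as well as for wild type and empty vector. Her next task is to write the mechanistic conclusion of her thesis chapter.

The customary argument treats D137A as hydrolase-dead and attributes any lost restriction to lost hydrolysis. Its premise is unsafe. D137A damages allosteric activation, and the overexpressed protein can still lower dNTPs to a level between empty vector and wild type. Restriction can therefore disappear while hydrolysis continues.

Before drawing a conclusion, the student should repeat both assays with the catalytic mutant D207N, in the same background and at matched expression. For each dNTP, she should calculate retained depletion across independent transfections:

R = (empty vector − mutant) / (empty vector − wild type)

Zero means no depletion, and one means wild-type depletion. If D207N lies near zero and D137A clearly exceeds it, D137A cannot show what happens without hydrolysis. She should also report pools and restriction as separate outcomes, since T592 variants can share similar pools yet restrict differently.

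Support for this residual activity is limited, and laboratories do not all agree. Her chapter should rest on her own comparison of the two mutants, confirmed with a second dNTP assay.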